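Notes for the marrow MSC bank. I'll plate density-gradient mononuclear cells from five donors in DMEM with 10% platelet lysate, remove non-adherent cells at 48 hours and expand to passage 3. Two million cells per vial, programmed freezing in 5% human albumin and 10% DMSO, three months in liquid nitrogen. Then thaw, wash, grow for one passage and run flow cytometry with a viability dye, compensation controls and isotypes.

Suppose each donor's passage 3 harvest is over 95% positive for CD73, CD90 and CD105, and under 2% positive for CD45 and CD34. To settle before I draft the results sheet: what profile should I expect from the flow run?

The flow run comes a full passage after thawing, which matters for whether freezing could alter the profile. Freshly thawed MSCs can have damaged membranes and attach poorly, and I'll lose some. But dead cells mostly leave with the wash and medium changes, the viability dye excludes the rest, and the survivors have several days to divide and renew their surface proteins.

To shift the percentages, freezing would have to cause lasting marker loss or strongly favour a contaminating population. Neither is likely. Controlled freezing in 10% DMSO with albumin is routine for MSCs, three months in liquid nitrogen adds negligible damage, and these markers are stable at early passage. The few residual haematopoietic cells should be diluted further by adherent growth.

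I expect all five donors to match their pre-freeze profiles, with over 95% of live cells positive for CD73, CD90 and CD105, and under 2% positive for CD45 and CD34. I'll draft the sheet with pre-freeze and post-thaw values side by side.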